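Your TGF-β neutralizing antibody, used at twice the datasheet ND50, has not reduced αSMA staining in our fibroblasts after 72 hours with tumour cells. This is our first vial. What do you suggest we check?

The likeliest explanation is too little antibody. The ND50 gives only half-maximal inhibition against a particular dose of recombinant TGF-β in the datasheet assay, so twice that can fall well short when cells produce it continuously for 72 hours. Try roughly 1, 3, 10 and 30 µg/mL, extending higher if needed to reach 20 to 50 times the ND50. Add it as the cultures are combined and replenish at each medium change. Check the isoform coverage too, since a TGF-β1-specific antibody will miss tumour-derived TGF-β2 or TGF-β3.

On the same plate, test the vial on fibroblasts alone with 1 to 2 ng/mL recombinant TGF-β1, preincubated with the antibody series for an hour. Include untreated fibroblasts, a matched isotype control and co-cultures treated with an ALK5 inhibitor, such as 10 µM SB431542, alongside its vehicle.

If the antibody blocks recombinant TGF-β but only the inhibitor works in co-culture, suspect isoform coverage, activin, or TGF-β activated at cell contacts where antibodies compete poorly. A pan-TGF-β antibody and a transwell comparison will help separate these. If neither treatment works in co-culture, the αSMA is probably pre-existing or driven by another pathway.

Pre-existing αSMA is common because stiff plastic and serum activate fibroblasts, and established stress fibres disappear slowly. If untreated cells are already bright, use earlier passages, rest them overnight in 0.5% serum and consider a softer substrate. Nuclear phospho-SMAD2/3 about an hour after adding TGF-β or conditioned medium gives a quicker, more direct test of blockade.

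If a large antibody excess fails against recombinant TGF-β1 while the inhibitor works, the vial may be at fault. Please send us the lot number, reconstitution and storage details, and those results so we can investigate.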